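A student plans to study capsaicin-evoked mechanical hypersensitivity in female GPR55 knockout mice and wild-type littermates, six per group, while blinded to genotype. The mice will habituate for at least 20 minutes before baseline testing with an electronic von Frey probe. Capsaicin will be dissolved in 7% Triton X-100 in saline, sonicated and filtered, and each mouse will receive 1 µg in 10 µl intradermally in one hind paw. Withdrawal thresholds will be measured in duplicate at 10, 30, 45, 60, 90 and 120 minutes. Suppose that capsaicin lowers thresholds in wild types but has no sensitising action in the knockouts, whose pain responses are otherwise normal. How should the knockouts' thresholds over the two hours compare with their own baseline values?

The knockouts would stay at baseline only if capsaicin were the sole sensitising part of the procedure, so it is worth going through what else the paw receives.

The needle, the 10 µl bleb and repeated probing can each cause some tenderness. With a fine needle and spaced measurements, that should be small and mostly early. Sonication and filtration might lose some capsaicin, but with so much detergent present the loss should be minor, and it would not affect knockouts that don't respond to it anyway.

The detergent is a much larger matter. Triton X-100 dissolves cell membranes, and 7% is roughly 400 times its critical micelle concentration and about 70 times the 0.1% commonly used to permeabilise cells. Each paw would receive around 700 µg of it alongside 1 µg of capsaicin. Even after considerable dilution in tissue, it would lyse cells and release ATP, potassium and inflammatory mediators that excite and sensitise nociceptors independently of capsaicin. Since the knockouts' other pain responses are normal, they should respond to that injury. Destruction of nerve endings could numb the centre of the bleb, but the surrounding tissue should be swollen and tender.

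I would therefore expect the knockouts' thresholds to fall below their own baselines, probably from the first readings, and to stay down for much or all of the two hours. Wild types may fall further, but the detergent could push both groups towards a floor and hide the true difference, making it look as though capsaicin still works without GPR55.

Check whether the protocol was meant to say Tween 80, a much milder detergent often used at 7% for capsaicin. Replace the Triton with that or a low-concentration ethanol and Tween vehicle, and include vehicle-only mice of both genotypes. The knockouts given capsaicin should then match their vehicle controls and stay close to baseline.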